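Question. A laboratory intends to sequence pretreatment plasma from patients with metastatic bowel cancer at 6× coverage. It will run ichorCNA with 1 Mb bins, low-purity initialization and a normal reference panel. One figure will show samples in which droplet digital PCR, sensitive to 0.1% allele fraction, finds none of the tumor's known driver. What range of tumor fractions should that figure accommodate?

Model answer. These samples are selected on one locus but measured across the genome. A detection limit constrains only the thing detected, and a second method brings its own baseline. Doubling 0.1% and predicting that everything will lie below ichorCNA's nominal 3% limit may thus undershoot, so that informative points get dismissed as errors.

Truly low-burden samples may approach zero, even with tumor DNA present, or level off near 5% despite these settings. Which happens cannot be deduced from the plan. Other samples may score far higher, because a negative driver assay places no upper bound on tumor fraction.

The axis should run from zero to tens of percent. Draw on it a locally measured floor, using healthy samples withheld from the panel together with independently established low-burden patient samples. Regard points well above that line as possible PCR misses, and compare them with matched tissue and clinical course.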